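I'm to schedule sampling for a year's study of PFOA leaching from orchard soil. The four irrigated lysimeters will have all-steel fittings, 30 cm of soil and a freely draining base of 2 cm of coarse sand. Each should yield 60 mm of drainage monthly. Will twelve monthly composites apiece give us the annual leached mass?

The usual fear is contamination from fluoropolymer fittings, but ours are steel.

More interesting is the bed, since material assumed inert can detain a dilute analyte and deliver it late. An acidic peptide can do that in a chromatograph, turning up in the following run. In drained sand, air-water interfaces cost PFOS about 65 mm of drainage per centimetre, which can wreck a schedule.

That takes strong attraction to the interface, however, and PFOA's is roughly twenty times weaker. Its delay comes to around 4 mm per centimetre, or 8 mm out of our 720. Even a severalfold error leaves that well below a tenth.

I'll keep the bed and the twelve-month schedule, book 48 analyses, and sum concentration times volume for each lysimeter.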